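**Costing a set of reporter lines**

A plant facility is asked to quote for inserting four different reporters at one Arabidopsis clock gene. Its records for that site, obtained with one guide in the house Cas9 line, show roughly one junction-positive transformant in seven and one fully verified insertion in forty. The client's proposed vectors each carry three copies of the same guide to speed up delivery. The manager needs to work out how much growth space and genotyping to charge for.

The cost depends on the precise knock-in rate, and the recorded rate applies only to the single-cassette design. One in forty is already efficient. At such a site, extra guide cassettes may cut no better and can make correct alleles several times rarer. Substituting different guides carries the same risk. The facility would get little warning, since junction-positive plants can keep appearing at their usual frequency.

The manager should therefore quote for one cassette per vector and define the deliverable as a correct full-length allele, amplified with primers outside both homology arms. For a 95% chance of at least one, allow about 3/p transformants, where p is the precise rate. At 0.025, this means 120 plants per reporter, or 480 altogether, assuming the new inserts behave like the old. A threefold loss would raise the total to 1,440.

Additional cassettes are worth costing mainly where single guides target poorly. That rule rests on little evidence, and experience differs among laboratories. To check it, build one reporter both ways, transform them together, and compare indels and precise counts before committing the others.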